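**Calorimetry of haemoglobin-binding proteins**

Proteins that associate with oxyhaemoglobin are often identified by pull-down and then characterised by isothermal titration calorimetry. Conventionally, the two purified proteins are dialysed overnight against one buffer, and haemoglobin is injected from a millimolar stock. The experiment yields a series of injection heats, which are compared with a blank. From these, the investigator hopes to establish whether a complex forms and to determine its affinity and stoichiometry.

The dialysis itself can destroy the interaction being sought. When oxyhaemoglobin exceeds roughly 1 mM tetramer, a night in plain buffer, even at 4 °C, can make low-micromolar binding undetectable. Superoxide and peroxide from autoxidation probably modify side chains at the interface, a change that the visible spectrum does not reveal.

**Protect the samples.** Add 70 μL of neat β-mercaptoethanol per litre of phosphate-buffered saline (1 mM) just before use. Dialyse both proteins against an excess overnight at 4 °C, and retain the dialysate for all dilutions and blanks.

**Titrate and correct.** At 25 °C, deliver 2 μL portions of about 1.3 mM tetramer into 130–200 μM partner. Dilution splits tetramers into dimers and generates a heat signal, so subtract a complete titration of haemoglobin into dialysate. One site per αβ dimer corresponds to 0.5 tetramers per partner.

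**Reverse the direction.** Gel-filter both proteins into one buffer and immediately titrate 600–800 μM partner into 20–40 μM haemoglobin, subtracting the partner's dilution heat. The affinities should roughly agree, although limited solubility may prevent saturation. This arrangement can be used without reductant and is preferred for disulphide-dependent partners such as haptoglobin.

**Interpret flat traces cautiously.** Examine sample history first. If concentrated oxyhaemoglobin stood overnight unprotected, begin again with fresh, protected proteins, because the damage may be irreversible. A known binder that recognises protected haemoglobin but not the original identifies a handling fault. Only afterwards should the temperature be varied to test for near-zero enthalpy. Confirm negatives by pull-down or NMR, which can detect weaker binding.

The reductant requirement rests on qualitative experience with one receptor, without direct measurement of oxidation, which makes the known-binder control valuable. Neither EDTA nor other reductants are established substitutes, and dilute haemoglobin may need no protection.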